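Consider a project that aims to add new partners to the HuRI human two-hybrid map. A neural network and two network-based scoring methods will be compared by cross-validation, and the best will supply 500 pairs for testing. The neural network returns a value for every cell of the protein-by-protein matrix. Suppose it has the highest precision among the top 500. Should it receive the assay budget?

The telling detail is that the scores cover every cell, including the diagonal, where each protein meets itself. Most network-based methods tend to ignore these self-pairs, whereas a neural network can fill nearly its entire top list with them. The likely reason such a list scores well is that HuRI self-pairs are positive around forty times as often as other pairs. Retesting does not correct the impression, because many confirm.

Begin by counting self-pairs in all three lists. Where they are common, strike self-pairs and training pairs from every model's candidates, and strike self-interactions from the held-out positives. Refill each list to 500, then recalculate precision and precision-recall area. Compare the results with a baseline that multiplies the two proteins' degrees, meaning their numbers of training interactions.

Judge the diagonal separately, against random and degree-ranked self-pairs, since the model may have real skill there. Award the neural network the partner budget only if its lead survives masking, and draw the assays from the off-diagonal ranking.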